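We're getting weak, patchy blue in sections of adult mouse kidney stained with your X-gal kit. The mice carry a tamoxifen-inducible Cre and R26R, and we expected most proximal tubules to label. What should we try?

My first suspect is enzyme activity lost during fixation or processing, followed by incomplete recombination. R26R is essentially on or off in each cell, so pale blue or regional fading points to staining, while strongly blue cells beside blank ones point to Cre.

Use frozen sections, since paraffin processing destroys activity. Cut fresh-frozen kidney at 10 µm and fix for 10 minutes in cold 0.2% glutaraldehyde. Wash in PBS with 2 mM MgCl2, 0.02% NP-40 and 0.01% deoxycholate. Stain overnight at 37 °C in a dark, humid box with 1 mg/ml X-gal, 2 mM MgCl2 and 5 mM each of potassium ferricyanide and ferrocyanide. Keep the pH at 7.5 to 8 and avoid CO2 incubators, because proximal tubules have plenty of endogenous acid β-galactosidase.

Run a known lacZ-positive kidney, ideally germline-recombined R26R, and a Cre-negative kidney alongside. A weak positive control implicates processing or reagents. If the negative matches your samples, your blue is background.

If the controls behave and labelling stays mosaic, try tamoxifen at 75 to 100 mg/kg daily for five days, within your animal protocol, and wait one to two weeks. Make sure it is fully dissolved, and check your driver's expected coverage, as some favour particular proximal segments.

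If you only have overfixed or paraffin material, try a β-galactosidase antibody, with LTL to identify proximal tubules.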